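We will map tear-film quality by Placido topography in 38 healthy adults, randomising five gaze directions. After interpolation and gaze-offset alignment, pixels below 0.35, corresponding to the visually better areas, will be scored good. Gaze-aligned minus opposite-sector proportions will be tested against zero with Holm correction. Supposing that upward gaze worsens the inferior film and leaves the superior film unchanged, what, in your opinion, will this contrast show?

Let's draw the cornea with an upper and a lower sector. In upward gaze, the upper one is aligned and the lower one is opposite, so we calculate the good proportion above minus the good proportion below. If both start at an illustrative 0.8 and the lower falls to 0.6, we get +0.2, although nothing has improved anywhere.

Could our visually chosen cut-off create or reverse that? If worsening shifts inferior scores upwards, fewer pixels pass at 0.30, 0.35 or 0.40 alike. To lose the effect, we would need almost no pixels to cross the threshold, and to reverse it, we would need some pixels improving while others worsen. Neither is likely with real deterioration and a cut-off that separates good from poor areas, so a small adjustment should change only the size.

Next, we should ask what Placido imaging relies on. It was built for a smooth cornea facing the instrument, and it reads distorted rings as poor film. In upward gaze, the rings move towards the inferior limbus, and shifting the map cannot undo distortion there. This could matter at the periphery, but it would probably add to the inferior deficit, and keeping to valid corneal pixels limits it.

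Finally, testing against zero assumes that the sectors start out similar. Upper lashes can make the superior sector look worse, but that handicap would have to match the whole inferior loss to cancel it. With shadows masked, this seems unlikely for an appreciable loss, and our straight-ahead maps will show the starting difference.

So we expect a positive contrast in upward gaze, roughly equal to the fall in the inferior good proportion, and significant after Holm correction if that fall is reasonably consistent. It means that the superior sector is relatively better. To show that the change came from inferior worsening, we compare each sector with its own primary-gaze value.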